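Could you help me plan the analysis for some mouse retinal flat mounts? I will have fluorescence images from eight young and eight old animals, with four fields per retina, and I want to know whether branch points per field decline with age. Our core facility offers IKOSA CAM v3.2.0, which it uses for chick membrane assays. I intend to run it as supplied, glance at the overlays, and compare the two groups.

Check the counts before comparing ages. In mouse retina, expect this tool to report extra branches while also missing vessels. The excess is milder than in skinfold chambers, where it reaches about tenfold, probably because thick vessels are traced as meshes and junctions are marked repeatedly. A convincing overlay or a similar total length cannot validate a count.

1. Write down which vessels qualify, especially whether capillaries do. Use one rater, since even people trained together count differently.
2. Choose representative fields from both ages, including the most densely branched.
3. Trace by hand the identical regions that the tool analyzes, skeletonize the tracings, and count the junctions.
4. Compare branches and length separately.
5. Examine the overlays, beginning with the widest vessels. Tally junctions inside a lumen, duplicates, artifacts and misses.

Do not rescale the output, because a correction would depend on who traced and how branched the field was. Accept the automated counts only if they stay close to your rater's at both ages, dense fields included. Otherwise, test your aging question with that person's hand counts.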